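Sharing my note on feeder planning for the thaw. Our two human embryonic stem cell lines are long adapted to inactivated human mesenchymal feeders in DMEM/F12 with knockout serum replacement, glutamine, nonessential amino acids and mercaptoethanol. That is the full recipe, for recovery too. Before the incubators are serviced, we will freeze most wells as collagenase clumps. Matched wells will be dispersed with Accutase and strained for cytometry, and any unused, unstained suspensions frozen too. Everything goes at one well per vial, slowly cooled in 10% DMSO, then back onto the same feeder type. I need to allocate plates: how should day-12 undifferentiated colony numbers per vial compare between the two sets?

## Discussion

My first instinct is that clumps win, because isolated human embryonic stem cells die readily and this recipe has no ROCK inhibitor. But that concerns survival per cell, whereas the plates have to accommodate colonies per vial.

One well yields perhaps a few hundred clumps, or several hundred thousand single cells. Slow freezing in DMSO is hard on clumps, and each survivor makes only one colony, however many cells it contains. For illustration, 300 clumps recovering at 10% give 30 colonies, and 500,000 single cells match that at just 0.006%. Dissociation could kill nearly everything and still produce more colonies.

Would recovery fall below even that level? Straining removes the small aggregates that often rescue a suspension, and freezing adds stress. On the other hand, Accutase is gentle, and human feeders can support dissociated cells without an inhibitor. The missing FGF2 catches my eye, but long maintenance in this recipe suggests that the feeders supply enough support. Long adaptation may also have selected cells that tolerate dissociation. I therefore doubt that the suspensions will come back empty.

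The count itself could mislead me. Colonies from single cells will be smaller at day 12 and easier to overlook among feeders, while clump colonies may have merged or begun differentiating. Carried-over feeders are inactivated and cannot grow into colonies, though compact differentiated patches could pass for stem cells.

Scoring morphology together with a pluripotency stain would settle that.

So what still supports my first instinct? I was assuming that a rule from mouse feeders and bare matrix holds on mesenchymal feeders that sustain these lines without added FGF2. It need not. With over a thousand times as many potential founders, and probably more even exposure to DMSO, even one surviving cell in a thousand would put the suspensions well ahead in my illustration. Treating them as leftovers risks crowding your most productive vials into too few wells.

I therefore expect more undifferentiated colonies per vial from the Accutase single cells than from the collagenase clumps, even without ROCK inhibitor, though I cannot give a dependable ratio. Allocate more plates to them. As a practical starting figure rather than a deduction, allow up to twelve wells per Accutase vial. Keep the recovery medium unchanged, and thaw one matched pair per line first to set the density for the rest.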